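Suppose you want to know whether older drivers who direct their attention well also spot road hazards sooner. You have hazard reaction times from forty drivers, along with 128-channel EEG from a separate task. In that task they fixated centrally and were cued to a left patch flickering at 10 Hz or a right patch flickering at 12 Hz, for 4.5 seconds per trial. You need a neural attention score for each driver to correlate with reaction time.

Your correlation depends on where you measure that score. You will be tempted by the strongest electrodes, opposite each patch. Yet attention can change the response on the same side as the patch, far from the peak, leaving your scores mostly noise. Pooling conditions before choosing avoids circularity, but it still assumes that attention scales a fixed map. Evidence for ipsilateral effects is limited, and contralateral gain also occurs, so search both hemispheres.

Drop the first half second, then detrend and Fourier transform the remaining four seconds, which hold whole cycles of both tags. Call one condition's single-trial complex coefficients at a tag F. At every electrode, compute evoked power, |mean(F)|², and inter-trial coherence, |mean(F/|F|)|. Subtract unattended from attended for each driver, keeping patches and measures separate.

Now comes the step that matters most. Define neighbours, about seven per electrode, making sure they connect across the midline. Compute paired t-values everywhere, threshold at p < .05, and sum adjacent values of the same sign. Randomly flip the signs of drivers' whole difference maps at least 1,000 times, saving the largest absolute cluster sum each time. Observed clusters whose absolute sums exceed that distribution's 95th percentile are significant, subject to correction for your several tags and measures.

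Plot the attended, unattended, and difference maps together. Pure gain gives a difference shaped like the response, while a displaced difference suggests a changed topography. Inspect adjacent frequency bins too, because spontaneous alpha is stronger ipsilateral to the attended side, and a driven effect should peak narrowly at the tag. Do not read clusters as exact boundaries or sources.

Finally, define each driver's cluster from all the other drivers, since selection otherwise inflates the score. Average within it, convert power to amplitude, and compute (attended − unattended)/(attended + unattended). Those are the scores you correlate with hazard reaction time.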